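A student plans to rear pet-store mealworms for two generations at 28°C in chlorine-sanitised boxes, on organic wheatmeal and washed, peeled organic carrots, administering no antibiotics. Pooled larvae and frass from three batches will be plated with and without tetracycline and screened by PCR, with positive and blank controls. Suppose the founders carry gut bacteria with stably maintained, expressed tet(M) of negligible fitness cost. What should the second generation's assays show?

Mealworms acquire gut bacteria from their surroundings. Adults shed bacteria into the meal where they lay eggs, and hatchlings feed among that frass, so sanitising boxes does not break the chain of transmission. The tet(M) gene encodes a protein that protects ribosomes from tetracycline. If it is stably maintained and costs almost nothing, withholding antibiotics gives susceptible bacteria no appreciable advantage.

The second generation should therefore still test positive. Larvae and frass from all three batches should yield colonies on tetracycline plates, provided the carriers grow under the culture conditions, and usually more colonies on drug-free plates, which also support susceptible bacteria. PCR should give the expected tet(M) band in the samples and positive control, with clean blanks. The resistant fraction may vary between batches as the gut community shifts.

Could antibiotic residues in the food be responsible? They would need to reach selective concentrations, which is unlikely in organic wheatmeal and washed, peeled carrots. More decisively, a stable gene of negligible cost needs no selection to last two generations, so the prediction is the same with or without traces.

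The assays should show that tetracycline-resistant bacteria and tet(M) persist without any antibiotic being administered.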